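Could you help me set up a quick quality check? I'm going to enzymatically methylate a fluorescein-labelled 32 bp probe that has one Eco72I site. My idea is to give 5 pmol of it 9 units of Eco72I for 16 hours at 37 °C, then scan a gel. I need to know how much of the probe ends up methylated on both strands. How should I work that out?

Counting the intact band can overstate it. Your digest cuts unmethylated duplexes completely and almost entirely spares fully methylated ones, but partly cuts those methylated on either strand alone.

Make four synthetic probe controls, with methyl groups on neither strand, the top, the bottom and both. Digest them alongside your sample and use a denaturing gel. Once the unmethylated control shows complete cleavage, measure the cut fractions of your sample (C) and the hemimethylated controls (h). The fully methylated share lies between 1 − C/h and 1 − C. Use the probe only if the lower figure meets your needs.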